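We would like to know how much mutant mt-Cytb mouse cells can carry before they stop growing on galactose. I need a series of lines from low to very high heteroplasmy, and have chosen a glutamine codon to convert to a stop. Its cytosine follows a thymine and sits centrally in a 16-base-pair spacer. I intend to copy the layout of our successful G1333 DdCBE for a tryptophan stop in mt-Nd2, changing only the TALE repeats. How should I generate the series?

Reverse your Nd2 layout, assuming it has G1333-C on the light-strand TALE. For Cytb, attach G1333-C to the TALE recognizing the heavy strand and G1333-N to the one recognizing the light strand.

The C-terminal half should go on the TALE recognizing the strand opposite the target cytosine. Your tryptophan edit was on the heavy strand, but this glutamine edit is on the coding, light strand. Copying the old layout could leave you without the high-heteroplasmy lines that locate the threshold. The evidence for light-strand targets is thin, so sequence sorted cells from both orientations after a week.

Next, sequence the whole mitochondrial genome and divide the mean non-target cytosine-to-thymine frequency by that of untreated cells. If the ratio is high, reduce expression with a hammerhead ribozyme before the polyadenylation signal, a T2A link between monomers, or both. This can bring it to about one. Otherwise, your most heavily treated lines may grow badly because of unrelated mutations.

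Recheck on-target editing, then bank and genotype cells after each successive round to build the series.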